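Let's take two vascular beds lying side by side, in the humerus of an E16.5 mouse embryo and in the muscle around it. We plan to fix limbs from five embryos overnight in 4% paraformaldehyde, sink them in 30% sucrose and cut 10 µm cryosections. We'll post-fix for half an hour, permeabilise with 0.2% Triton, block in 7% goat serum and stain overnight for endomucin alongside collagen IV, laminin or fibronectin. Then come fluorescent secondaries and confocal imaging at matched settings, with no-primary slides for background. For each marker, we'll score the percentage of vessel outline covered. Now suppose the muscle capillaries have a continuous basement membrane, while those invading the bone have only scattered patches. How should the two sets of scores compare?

If the scores misled despite clean no-primary slides, one explanation would be failure to detect protein in bone, since those slides reveal only background. Mineral or fixation would have to hide much of the antigen selectively. At E16.5, however, the humerus is small and lightly mineralised, 10 µm sections expose the vessels directly, and there is no decalcification to damage epitopes. Serious masking is unlikely, and clear endomucin staining in bone would support good access and preservation.

Another explanation would be real staining assigned to the wrong structure. Fibronectin also occurs in interstitial and early bone matrix, which can lie too close to endothelium for confocal imaging to separate them. This could appreciably raise its coverage score in bone. Collagen IV and laminin are much more specific to basement membrane, so surrounding matrix is unlikely to fill the gaps between their patches.

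Muscle capillaries should therefore score clearly higher, with nearly complete collagen IV and laminin coverage against low, patchy coverage in the humerus. Fibronectin will probably differ in the same direction, but its contrast may be weaker, and a high bone score for it alone would not imply a continuous basement membrane.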